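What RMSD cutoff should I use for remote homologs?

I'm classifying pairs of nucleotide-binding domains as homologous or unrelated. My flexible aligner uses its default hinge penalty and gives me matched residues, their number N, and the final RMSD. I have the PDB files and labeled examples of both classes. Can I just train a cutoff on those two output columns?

Recompute the RMSD first. Moving fragments independently greatly lowers it for unrelated domains too, which blurs your classes even with a hinge penalty.

Keep the residue matches, but take their Cα positions from your original PDB files. Superpose all of them with one rotation and translation, with outlier rejection disabled, and use the resulting RMSD. This exposes similar fragments that sit in different overall arrangements.

Then train the slope m and a cutoff for RMSD − mN to exclude the most negatives at the sensitivity you need. Lower scores favor homology.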